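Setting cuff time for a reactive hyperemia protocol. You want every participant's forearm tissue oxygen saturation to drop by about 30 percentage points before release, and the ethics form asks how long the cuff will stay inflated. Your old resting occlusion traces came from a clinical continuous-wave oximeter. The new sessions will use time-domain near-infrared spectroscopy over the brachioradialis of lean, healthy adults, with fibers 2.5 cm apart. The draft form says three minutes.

Three minutes would probably deliver less than half the intended drop. Desaturation rates depend strongly on the instrument, and a clinical continuous-wave oximeter can read about 2.5 times steeper. Neither your old traces nor an oxygen-consumption calculation can set the timing. For this time-domain setup, assume about 4 points per minute, taking 70% to roughly 58% in three minutes. Duration equals drop divided by rate, so 30 points needs about 7.5 minutes if the slope holds. Specify a fixed duration with a smaller expected drop, and pilot it, since reference data are sparse.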